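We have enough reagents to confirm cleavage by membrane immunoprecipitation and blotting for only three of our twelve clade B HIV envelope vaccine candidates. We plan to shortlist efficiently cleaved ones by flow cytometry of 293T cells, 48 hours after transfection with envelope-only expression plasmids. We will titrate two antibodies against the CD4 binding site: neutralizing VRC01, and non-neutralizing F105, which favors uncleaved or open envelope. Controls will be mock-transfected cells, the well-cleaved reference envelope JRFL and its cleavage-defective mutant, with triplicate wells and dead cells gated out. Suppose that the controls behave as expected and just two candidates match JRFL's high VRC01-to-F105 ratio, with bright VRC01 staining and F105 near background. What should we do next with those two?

Low F105 staining could simply mean that little envelope reached the surface, and a ratio with a denominator near background is numerically unstable. Here, though, VRC01 is bright on both candidates, so plenty of envelope is displayed. The titrations guard against a misleading antibody concentration, and the cleavage-defective JRFL shows that our F105 works. We need not rank the two by their exact ratios to see that both have the pattern we wanted.

Shedding of gp120 could also distort surface measurements. However, both antibodies bind gp120, so losing it would remove both epitopes together. That would not readily produce strong VRC01 staining with almost no F105, and we can set it aside.

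A more serious possibility is that a candidate lacks the F105 epitope through sequence variation, or stays closed despite incomplete cleavage. Either would mimic a well-cleaved envelope, and the JRFL controls cannot exclude that in a different sequence. We could test F105 against each candidate's free gp120, but would the answer change our choice? If it bound, we would still need the blot. If it did not, cleavage would be unknown, and we would again need the blot, with none of the other ten offering a better case for the reagents.

What matters, then, is whether a false lead could survive confirmation or displace a stronger candidate. The blot distinguishes gp160 from gp120 by size, independently of the F105 epitope, and using the membrane fraction keeps the question on cell-associated envelope. With two candidates and reagents for three, neither takes a place from another that passed. The flow assay only has to produce a sensible shortlist, and it has done so.

Both should go on to membrane immunoprecipitation and blotting as planned. We are confident that this is the right use of the reagents, and the blots will tell us whether either is efficiently cleaved.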